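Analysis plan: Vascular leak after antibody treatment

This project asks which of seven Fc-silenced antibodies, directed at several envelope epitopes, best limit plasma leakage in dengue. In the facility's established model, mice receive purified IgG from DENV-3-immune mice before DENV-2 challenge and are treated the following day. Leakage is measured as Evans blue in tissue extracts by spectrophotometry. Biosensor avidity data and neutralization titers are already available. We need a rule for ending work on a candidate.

The primary analysis will use IgG from at least two human donors with past primary DENV-3 infection. Purification preserves the mouse repertoire, so the existing model could exclude treatments that compete successfully with human antibodies. Mouse IgG will contribute only to secondary ranking.

Each donor's IgG will first be tested on K562 cells at its peak enhancing concentration. We will divide the infected percentage with 1,000 ng/mL of candidate by the percentage with IgG alone, treating ratios under about 0.5 as promising. This measures suppression of the actual enhancer, which avidity and neutralization miss.

The same preparations will then be individually dose-piloted in mice. Each will be run with all candidates and with protective and nonbinding Fc-silenced controls, alongside a nonimmune human IgG group. Provided the controls separate clearly, work will end only on candidates that fail to reduce leakage relative to the nonbinding control across donors.

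Support for this approach is limited and concerns survival, so we will plot ratios against leakage for each donor before trusting the threshold. Benefit in patients will remain unproven.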